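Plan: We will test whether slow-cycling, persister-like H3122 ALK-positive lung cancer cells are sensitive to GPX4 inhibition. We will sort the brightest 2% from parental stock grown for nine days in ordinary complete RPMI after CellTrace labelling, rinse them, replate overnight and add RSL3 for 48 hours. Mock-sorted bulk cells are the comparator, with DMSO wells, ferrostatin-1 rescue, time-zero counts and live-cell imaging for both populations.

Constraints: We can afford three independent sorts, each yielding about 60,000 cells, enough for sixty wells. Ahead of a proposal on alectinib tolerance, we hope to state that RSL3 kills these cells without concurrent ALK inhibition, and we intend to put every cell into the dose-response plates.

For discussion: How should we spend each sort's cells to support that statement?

Our cells come from parental stock in ordinary RPMI and never meet alectinib, so there is no residual inhibitor to wash out and no withdrawal effect to control for. Any killing by RSL3 will occur without concurrent ALK inhibition, and an alectinib arm would add nothing to that statement.

Nine days should allow roughly five to seven doublings, diluting CellTrace around thirtyfold to a hundredfold or more. A cell that divided only two or three times would be about ten times brighter than the bulk, which should outweigh a twofold or threefold spread in initial labelling. Some sorted cells may be senescent, and others may resume cycling, but overnight replating is less than one doubling. Our time-zero counts, DMSO wells and imaging will show how slowly they actually grow during treatment.

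Sixty wells gives us 1,000 cells each. Even if only half attach, sampling noise is around 5% per well, probably smaller than the variation between sorts. Sparse cells tend to be more vulnerable to ferroptosis, and sorting adds stress, but mock-sorted bulk seeded at the same number shares both conditions and has little time to become denser before dosing. Slower growth could distort a simple endpoint comparison, but the starting counts and imaging separate death from arrest, and ferrostatin-1 tests whether that death is ferroptotic.

We should go ahead and put every cell into the dose-response plates. For each sort, eight RSL3 concentrations in quadruplicate take 32 wells, and DMSO and time-zero counts take six each. The remaining sixteen cover ferrostatin-1 alone and with three concentrations spanning the expected killing range, again in quadruplicate. We will mirror this for bulk cells and treat the three sorts as our replicates.

We can be fairly confident this will detect substantial killing. If live counts fall below their starting values and ferrostatin-1 prevents it, we can state that RSL3 kills slow-cycling, drug-naive H3122 cells without concurrent ALK inhibition, leaving alectinib-tolerant cells as the question for the proposal.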